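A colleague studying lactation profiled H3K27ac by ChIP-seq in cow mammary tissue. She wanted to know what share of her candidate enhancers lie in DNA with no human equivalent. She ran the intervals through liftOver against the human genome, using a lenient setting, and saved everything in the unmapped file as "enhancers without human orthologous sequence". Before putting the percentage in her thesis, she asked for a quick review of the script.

That percentage is probably too high, because it counts the omissions of one alignment pipeline as differences between cattle and people. Pipelines anchor and filter matches in their own ways, and an independent one will often align enhancers that these chains skip. Her lenient setting cannot help where the chains contain nothing. As a loose guide, half of her list could be alignable, although that expectation has little validation and may not carry over to cattle.

The essential revision is to require failure in two independent sources before an enhancer goes on the list.

1. She should keep her chains and add the Ensembl EPO mammalian alignment, converting coordinates wherever assembly versions differ. A multispecies alignment derived from her chains would offer little new information.
2. She should confirm that liftOver ran with minMatch set to 0.1, and count its successes as A.
3. She should query all N enhancers in EPO and count as B those with one or more bases aligned to a human base. Gaps do not qualify.
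4. With C enhancers found by both, she should report 1 − (A + B − C)/N as the fraction not alignable by either method.
5. If she later adds human mammary peaks, she can score mapped enhancers that overlap them as conserved. Mapped enhancers lacking the mark must stay separate from the non-alignable ones.

I would also ask for a table of enhancers placed by both sources, by liftOver only, by EPO only and by neither, since similar success rates can conceal considerable disagreement. Pooling sources pools their mistakes too. She should therefore verify that shared enhancers land at the same human locus, examine gene order around a sample of the rescued ones, and see whether her conclusions survive a stricter aligned-base cutoff. Until then, the accurate name for her file is "not mapped by liftOver".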